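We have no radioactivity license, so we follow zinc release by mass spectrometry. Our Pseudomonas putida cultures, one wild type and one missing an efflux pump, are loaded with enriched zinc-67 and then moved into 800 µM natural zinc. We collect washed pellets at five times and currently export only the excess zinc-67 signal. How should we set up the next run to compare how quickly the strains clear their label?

First, determine the zinc concentration that halves each strain's growth (IC50), and reset the chase to about a tenth of it, keeping a large excess over the label. The mutant may tolerate far less than its parent. Near its IC50, the chase can flood it with zinc, inhibiting cells or diluting the label available to exporters, so a stronger chase may give unchanged or slower release.

Next, quantify the other zinc isotopes as well. Your pellets can provide both total zinc per cell and retained label, corrected for natural zinc-67. Do this before and after several chase doses, with an unchased control and a 100 µM EDTA arm that limits reuptake without supplying metal.

Fit C(t) = C0 × exp(−kt), and report k and the retained fraction alongside the initial rate, k × C0. Lower any dose that slows release while total zinc soars, without concluding that total export declined.

Evidence for the slowdown is limited and comes mainly from radiotracer curves. Isotope endpoints can look alike despite heavy accumulation, so inspect the totals regardless.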